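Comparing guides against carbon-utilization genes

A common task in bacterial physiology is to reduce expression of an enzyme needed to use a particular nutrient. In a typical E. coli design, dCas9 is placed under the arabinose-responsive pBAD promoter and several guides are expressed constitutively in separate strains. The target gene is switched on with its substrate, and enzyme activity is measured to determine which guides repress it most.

Such a comparison should begin without arabinose. The inducer is also a carbon source, and at the conventional 0.2% it can suppress a sensitive target such as gusA, probably through catabolite repression. Every guide then appears effective. Giving the control the same sugar exposes the artifact, but the remaining signal may be too small to distinguish strong guides from weak ones.

Induction can also be dispensable, because basal pBAD expression may provide enough dCas9 for knockdown on the order of 100-fold.

Grow a few promising guide strains and a no-guide control with the target's inducer and no other added sugar. Grow the control without that inducer as well. Measure enzyme rates per unit of cell density, and express knockdown as induced control activity over guide activity. If the control induces well and good guides approach its basal level, screen under these conditions. If none does, increase arabinose from very low concentrations, accepting only those that maintain control activity.

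This advice rests on gusA, and leak varies with copy number, strain and medium, so each new system needs a pilot. Arabinose-insensitive targets can be induced normally, while timed knockdown requires a tighter promoter.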